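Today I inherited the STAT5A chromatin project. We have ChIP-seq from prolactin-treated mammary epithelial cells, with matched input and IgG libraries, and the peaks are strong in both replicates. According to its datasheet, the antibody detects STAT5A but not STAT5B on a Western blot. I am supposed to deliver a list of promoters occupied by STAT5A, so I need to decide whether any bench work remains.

That datasheet only tells me about denatured protein. During precipitation, the antibody might also capture STAT5B and its DNA, while IgG stays clean. I'll blot input, IgG and IP material for both paralogs, even if STAT5B looks absent from the input. Above all, I'll repeat the ChIP identically in STAT5A-knockout cells. Peaks that vanish depend on STAT5A. If STAT5B and a peak both persist above IgG, I'll mark that promoter's paralog as unresolved. I'll also compare STAT5B between inputs, since a rise in the knockout could exaggerate cross-capture.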